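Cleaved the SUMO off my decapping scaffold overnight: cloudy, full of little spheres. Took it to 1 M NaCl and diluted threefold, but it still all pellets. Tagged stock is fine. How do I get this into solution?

Your best bet is to cleave fresh tagged stock in arginine. The spheres suggest it phase separated once the SUMO came off. Yeast decapping scaffolds such as Edc3 and Pat1 form condensates that resist salt and glycerol but dissolve in arginine, probably because it competes for contacts that salt leaves intact. They condense below 1 µM, so threefold dilution rarely helps, and they harden overnight.

Yours may differ, so cleave a little at working concentration in 150 mM NaCl. Within an hour of clouding, add pH-adjusted arginine to 0, 100, 250, 500 and 750 mM, with 1 M NaCl alongside. Spin, compare supernatants with unspun sample on a gel, and choose the lowest concentration giving nearly full recovery. If droplets persist, test lower salt and a change of temperature.

For the prep, start with 5 to 10 µM protein in that buffer with 1 mM TCEP, around pH 7.5 but at least one unit from the cleaved protein's pI. Cleave for one to two hours at room temperature, checking first whether you need extra Ulp1. Keep the arginine in afterwards, or droplets can return. Check the stock's A260/A280 too: above about 0.8, RNA may be driving condensation, so remove it on heparin first.

To rescue the current batch, try 750 mM arginine, though aged material may not dissolve. Next try 2 M urea, then 6 M guanidine, and dialyse while dilute into your best buffer. I'd only trust rescued material if it still binds a partner and, after denaturant, is a mostly disordered protein. If nothing keeps it soluble, cleave in the assay itself, or add a binding partner before cleaving.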